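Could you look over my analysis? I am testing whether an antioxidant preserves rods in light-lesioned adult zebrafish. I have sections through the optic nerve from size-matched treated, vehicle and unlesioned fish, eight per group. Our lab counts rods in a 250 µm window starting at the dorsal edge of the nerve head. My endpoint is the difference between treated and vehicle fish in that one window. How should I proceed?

Go ahead with your lab's usual window. The nerve becomes a misleading landmark when it is used to divide the retina into dorsal and ventral halves. It lies ventrally in zebrafish, so central light damage can be credited to the wrong half. Your endpoint compares the same location between groups and assigns nothing to a half. For that purpose, the nerve is a convenient and reproducible anchor.

Code the slides so that you count blind to treatment. Measure the 250 µm along the photoreceptor layer, and count rods by the same criteria in all three groups. Average the sections from each animal to give one value per fish. Use the unlesioned group to confirm that vehicle fish lost rods at this location, then report the difference between treated and vehicle fish with a confidence interval.

In your methods, describe the site as "immediately dorsal to the optic nerve head," and state your conclusion as applying to rod survival at that site.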